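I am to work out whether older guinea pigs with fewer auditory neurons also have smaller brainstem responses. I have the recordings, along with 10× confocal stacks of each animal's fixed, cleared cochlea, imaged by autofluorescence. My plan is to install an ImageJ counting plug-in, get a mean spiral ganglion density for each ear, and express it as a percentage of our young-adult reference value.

Those percentages depend on which ITCN plug-in I install. On images like mine, the download with no threshold setting averages about 1.6 times a person's count, which could make a depleted ear look well preserved. The UC Santa Barbara download has a threshold field, and at 0.1 it comes close to manual counts on average. I also need the version and threshold behind our reference value before dividing by it. I'll count the older ears with Santa Barbara at 0.1, and redo the reference images if they went through the other download.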